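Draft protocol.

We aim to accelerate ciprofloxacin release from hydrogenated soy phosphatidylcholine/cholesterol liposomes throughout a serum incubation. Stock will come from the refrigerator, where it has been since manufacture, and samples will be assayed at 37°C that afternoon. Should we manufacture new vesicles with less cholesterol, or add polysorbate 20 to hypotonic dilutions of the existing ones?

Comments. An additive's performance can change if processing intervenes before use. With these liposomes, the troublesome process is freezing. Polysorbate 80 then causes unexplained agglomeration despite sucrose, while compatible polysorbate 20 and Brij 30 mainly add a burst, leaving the remainder releasing at about half the unfrozen rate. Your material stays liquid from manufacture to assay, so neither problem arises, and adding surfactant is the simpler choice.

1. Prepare hypotonic dilutions containing 0.2%, 0.3% and 0.4% polysorbate 20, plus one without.
2. Follow release in 50% serum at 37°C, starting at time zero.
3. Choose the concentration that gives the rate you need.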